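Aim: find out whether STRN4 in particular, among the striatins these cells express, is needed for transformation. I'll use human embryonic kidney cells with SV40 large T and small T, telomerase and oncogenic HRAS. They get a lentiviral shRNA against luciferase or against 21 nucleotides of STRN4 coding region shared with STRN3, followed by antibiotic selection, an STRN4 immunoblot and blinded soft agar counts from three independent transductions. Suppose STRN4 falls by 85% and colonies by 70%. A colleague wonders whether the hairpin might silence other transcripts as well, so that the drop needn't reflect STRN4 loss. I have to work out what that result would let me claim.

Your colleague's worry comes in two sizes. The general one is that any hairpin can partly repress unrelated transcripts through its seed sequence, or be somewhat toxic. A luciferase hairpin doesn't control for that, and three transductions repeat the same sequence. Such effects sometimes reduce colony growth substantially, although nothing here points to a particular seed target.

The specific one is much larger. Your 21 nucleotides are also in STRN3, so its transcript is a perfectly matched target, and you should expect it to fall too, possibly as far as STRN4. The STRN4 blot cannot tell you about that. STRN3 is also a very plausible contributor to the phenotype, since both proteins are PP2A regulatory subunits that scaffold STRIPAK complexes, and small T acts through PP2A. Your 70% drop could therefore come from losing STRN4, from losing STRN3, or from losing both when either alone would suffice for growth. Those are exactly the alternatives you set out to distinguish.

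As it stands, you could claim that a hairpin targeting both STRN3 and STRN4 lowers STRN4 by 85% and anchorage-independent colony formation by 70%. That suggests a role for striatins, but it does not show that STRN4 in particular is needed.

To make that claim, use at least two non-overlapping hairpins or CRISPR guides unique to STRN4, and blot for STRN3 and STRN with paralogue-specific antibodies to confirm that they are spared. Then restore colonies with resistant STRN4 at near-endogenous levels. A STRN3-specific knockdown alongside would show whether the requirement is peculiar to STRN4. Rescuing your present hairpin would not be enough alone, because added STRN4 could simply replenish a shared striatin pool.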